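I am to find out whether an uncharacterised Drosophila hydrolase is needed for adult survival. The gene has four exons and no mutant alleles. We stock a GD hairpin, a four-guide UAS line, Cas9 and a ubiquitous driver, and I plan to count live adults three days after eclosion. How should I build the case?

Both tools would report through one very broad outcome, a dead fly. When many faults lead to the same reading, two tests can be wrong together, and the second adds less than it seems to. Chromatin immunoprecipitation has a similar weakness: it can miss proteins bound near gene starts, possibly through obstruction, and a second survey on that principle tends to miss the same sites.

My reagents have different off-targets, but each could probably sicken flies in its own way. RNAi and somatic CRISPR can both leave adults stuck in the food when nulls move normally, so I might call a dispensable gene essential.

I need germline nulls before claiming anything. I'll cross the guides to nos-GAL4 with UAS-Cas9, sequence two independent frameshifting deletions of essential coding sequence, and score trans-heterozygotes at the knockdown temperature. If they die too, I'll claim a requirement, ideally with rescue. If they are normal, I'll run each reagent in null and wild-type backgrounds. Genetic compensation should protect the nulls, whereas death without a functional target means an artifact.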